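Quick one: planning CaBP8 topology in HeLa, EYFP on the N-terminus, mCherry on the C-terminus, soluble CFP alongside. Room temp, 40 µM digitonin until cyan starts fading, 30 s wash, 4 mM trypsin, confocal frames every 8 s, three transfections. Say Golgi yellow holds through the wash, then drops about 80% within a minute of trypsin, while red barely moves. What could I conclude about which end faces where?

I'll follow each fluorophore from its synthesis to the final trace. Both are made attached to CaBP8, and measuring at the Golgi selects protein that reached that membrane. A bulky C-terminal mCherry could change the insertion route, because the transmembrane segment now emerges before translation ends. Still, a large N-terminal domain with no signal peptide should stay cytosolic either way, and Golgi targeting argues against gross misinsertion. This mainly means that my direct evidence concerns the tagged protein.

Next come digitonin, washing and illumination. Soluble CFP leaves, showing that the plasma membrane is open. Could yellow also be extracted or bleached? To explain the result, those processes would have to remove almost nothing through the wash and then 80% in about eight frames, starting just as trypsin arrives. That is implausible with unchanged imaging, and steady red argues against focus drift or loss of the Golgi itself. The likely fate of EYFP is to be cut from its anchor and diffuse away. The remaining 20% could easily be background or incomplete digestion.

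Then I ask why red stays behind. The mCherry barrel is fairly resistant to proteases, so could it be exposed but simply survive? Survival would not be enough, because cutting the linker or tail would release it, still fluorescent, from the Golgi. Its whole tether would have to resist a heavy trypsin dose that rapidly strips EYFP, which is much less likely than shielding by a membrane. Adding trypsin with Triton would be a weak check here, since detergent alone can disperse the signal.

I would conclude that tagged CaBP8 has its N-terminus in the cytosol and its C-terminus protected in the Golgi lumen. That fits a single C-terminal membrane anchor with the calcium-binding domain facing the cytosol, and it is the likeliest arrangement for the native protein too.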